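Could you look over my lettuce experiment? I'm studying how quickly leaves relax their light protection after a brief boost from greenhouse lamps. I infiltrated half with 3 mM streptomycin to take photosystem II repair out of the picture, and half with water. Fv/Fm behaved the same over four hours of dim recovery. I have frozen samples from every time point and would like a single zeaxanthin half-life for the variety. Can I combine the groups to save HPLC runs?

Keep them apart, because pooling could inflate your half-life. Streptomycin can indirectly hold back the nuclear-encoded zeaxanthin epoxidase while leaving Fv/Fm indistinguishable from controls.

Measure zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) separately for each treatment, and plot 100 × (Z + 0.5A)/(V + A + Z) against recovery time. Look for treated leaves falling more slowly from a comparable peak, with replication sufficient for a ten-point gap. The evidence is slim and may not extend to lettuce, so this comparison is your check. Take the variety's half-life from the water leaves.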